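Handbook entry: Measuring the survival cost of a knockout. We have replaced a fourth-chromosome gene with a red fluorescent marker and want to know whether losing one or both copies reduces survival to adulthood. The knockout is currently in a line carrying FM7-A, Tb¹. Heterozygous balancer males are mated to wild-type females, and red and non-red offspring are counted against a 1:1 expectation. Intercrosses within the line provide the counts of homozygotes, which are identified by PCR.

The detail that matters is FM7-A, although it seems unrelated to chromosome 4. It is a translocation in two pieces. Ts(1) bears Bar and Tubby, while the unmarked Ts(4) joins a whole fourth to the rDNA and essential X-tip genes. Even a harmless knockout can look damaging in this background.

1. Rewrite the fathers as Ts(1)/Y; Ts(4)/knockout. This shows that red daughters normally lack Ts(4) and have just one X tip, which confounds their survival with the knockout's effect.

2. Set aside conclusions drawn from missing homozygous balancer males. Two knockout fourths leave them without Ts(4), so they die whatever the gene does.

3. Drop the 1:1 expectation. For a harmless knockout, the red share of daughters is p = tv/(tv + 1 − t), where t is the knockout's share of Ts(1) sperm and v is relative survival without Ts(4). Setting both to 0.5 gives one third. Do not use that as a correction, because v is only roughly known and t is unmeasured. To see the distortion yourself, repeat the cross with a neutral fourth-chromosome marker and count each sex separately.

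4. Move the knockout into a normal X background, which is the most important step. Take red, non-Bar sons from the outcross, as they have a maternal X and normally received the knockout in place of Ts(4). Avoid founders picked from the original line, where Ts(4) can hide in non-balancer flies.

5. Cross those sons to a dominantly marked fourth-chromosome stock with no FM7-A ancestry, and keep offspring showing both markers. Both fourths are now identified. If an X balancer is needed, use FM7c.

6. Repeat the outcross and intercross with these flies. Compare the counts with 1:1 and 1:2:1 respectively, allowing for any survival cost or recessive lethality of the marked fourth. A remaining deficit can now be investigated as an effect of the knockout chromosome.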